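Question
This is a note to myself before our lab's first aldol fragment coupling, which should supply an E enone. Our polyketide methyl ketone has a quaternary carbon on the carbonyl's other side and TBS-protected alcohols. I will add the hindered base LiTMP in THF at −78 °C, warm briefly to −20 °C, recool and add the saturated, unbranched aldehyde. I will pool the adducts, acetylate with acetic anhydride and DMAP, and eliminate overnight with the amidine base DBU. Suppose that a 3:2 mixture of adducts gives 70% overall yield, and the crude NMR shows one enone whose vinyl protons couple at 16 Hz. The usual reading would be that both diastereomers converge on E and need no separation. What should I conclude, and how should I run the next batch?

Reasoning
The question is whether the two adducts really converge, or whether something else could produce one enone from a 3:2 mixture.

Regioisomeric adducts would undermine that reading, but the quaternary carbon leaves the methyl group as the ketone's only enolisation site. Addition through that methyl creates just one stereocentre, at the new carbinol. With stereochemically pure fragments, the expected pair is therefore epimeric at the very centre that elimination removes.

Another possibility is that only one epimer eliminates while the other is lost. The major adduct could supply at most 60% yield, even with every step quantitative. Taking the 70% as the yield of enone over the sequence, both must contribute. They need not react equally fast, but each acetate has an adjacent methylene and can lose acetate from a conformation leading to the less crowded E alkene. Neither is geometrically committed to Z.

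Warming the enolate could conceivably allow silyl migration, and overnight DBU could move the double bond or epimerise a neighbouring centre. Substantial migration should, however, give extra products or a poor yield, and neither is indicated. The unbranched aldehyde leaves no stereocentre at the enone's gamma position, while the quaternary carbon has no proton to lose. A deconjugated alkene could also show a large coupling, but would lack the distinctly downfield beta proton of an enone. Aldehyde self-condensation is limited by adding it cold to a preformed enolate, and its product would not have this pair of vinyl protons.

The 16 Hz coupling itself is characteristic of a trans alkene, whereas the Z enone would be expected near 11 to 12 Hz. A crude spectrum could conceal a few percent of Z, but separating the aldol epimers would offer no clear way to reduce that.

None of the alternatives holds up, so the usual reading can be accepted with high confidence. Both diastereomers give the E enone, and the next batch should be run unchanged, with the adducts pooled, acetylated and eliminated without separation.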